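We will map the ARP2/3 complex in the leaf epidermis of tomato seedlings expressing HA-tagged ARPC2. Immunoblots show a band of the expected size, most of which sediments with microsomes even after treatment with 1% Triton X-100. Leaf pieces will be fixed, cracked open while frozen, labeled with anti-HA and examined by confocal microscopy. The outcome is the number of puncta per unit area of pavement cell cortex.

Counts will be interpreted only after we have checked that the complex survives staining. Aldehyde fixation followed by detergent can wash ARP2/3 out of leaf cells, however well it resists Triton in microsomes.

We will therefore anchor it first with the amine-to-thiol crosslinker MBS, freshly diluted from dry DMSO. At room temperature, tissue will receive 20 minutes in 400 µM MBS without aldehydes, then one hour in 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. Both baths will contain 0.05% Triton in PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9), with no Tris, glycine or thiols. Washed, shattered tissue will be permeabilized for one hour in PBS with 0.1% Triton. Saponin will not be treated as a substitute for crosslinking.

Because the supporting evidence is qualitative and may not transfer to tomato, we will first image samples prepared with and without MBS, plus untagged leaves, at identical settings. Only cells labeled by an actin antibody will be scored. Actin without HA signal will prompt a review of crosslinking before we report absence.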